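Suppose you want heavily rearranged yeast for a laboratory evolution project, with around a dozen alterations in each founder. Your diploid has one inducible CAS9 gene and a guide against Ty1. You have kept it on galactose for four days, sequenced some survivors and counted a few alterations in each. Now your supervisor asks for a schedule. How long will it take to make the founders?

A hasty schedule would divide the count by four days and promise a dozen alterations in a few weeks. But those survivors probably stopped changing early. Genotype them, and expect most to lack CAS9, probably removed by the same cutting that altered their genomes. Cells that keep cutting mostly die. You get roughly three alterations from either hours or days, so pulse for two to four hours and plan around that yield. The evidence is slim, so sequence some pulsed clones. Whether repeated pulses could reach a dozen is something you would have to test.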